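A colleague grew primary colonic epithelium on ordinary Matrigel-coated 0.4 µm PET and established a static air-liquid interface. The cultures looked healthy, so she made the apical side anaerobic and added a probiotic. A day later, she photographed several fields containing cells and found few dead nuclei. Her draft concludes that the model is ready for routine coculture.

She should image the whole membrane first. Under these conditions, that support can lose much of a previously healthy sheet, and nuclear staining overlooks detached cells. She should repeat the work on 8 µm PET carrying a thin collagen I film, anchored with aminosilane and glutaraldehyde, dried, and then coated with Matrigel. The film is essential because large pores alone prevent confluence. Evidence for this remedy is limited, so she should compare coverage on both supports through the complete anaerobic and bacterial exposure.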